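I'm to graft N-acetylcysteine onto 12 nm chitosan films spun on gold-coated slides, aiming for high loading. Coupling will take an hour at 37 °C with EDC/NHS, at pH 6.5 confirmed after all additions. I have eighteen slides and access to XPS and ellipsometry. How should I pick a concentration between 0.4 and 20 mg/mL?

Acid dissolving the chitosan is the obvious worry, but the final pH check covers that. I could rank by total sulfur, though that names a sum after one ingredient, and anything else contributing inflates it. People who weigh a seaweed extract's calcium precipitate as "alginate" also weigh whatever came down with it. My extra would be thiol bound to the gold, making heavy doses look better grafted than they are.

Worse, excess thiol apparently displaces films this thin, so a sulfur jump could mean lost coating. Integrity comes first, then. I'll compare dry thickness with a buffer-only slide and quantify Au 4f, since thinning and rising gold precede any detectable gold thiolate at 162 eV. Film loss or thiolate disqualifies a condition. For the rest, I'll multiply total sulfur by the 164 eV fraction and pick the lowest concentration on the plateau.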